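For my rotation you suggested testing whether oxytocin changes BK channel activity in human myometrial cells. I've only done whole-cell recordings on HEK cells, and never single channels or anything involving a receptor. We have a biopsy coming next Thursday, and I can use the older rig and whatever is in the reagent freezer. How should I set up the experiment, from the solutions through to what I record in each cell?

I'd use cell-attached patches and add oxytocin to the bath, with each patch as its own control. This preserves the signalling that whole-cell recording washes out. Before Thursday, check the rig's perfusion and noise (ideally below 0.5 pA rms), and practise on BK-expressing HEK cells if available. Look for oxytocin, the antagonist atosiban, paxilline and dissociation enzymes now, and replace anything doubtful.

Make a saline containing, in mM, 135 NaCl, 5 KCl, 1.8 CaCl2, 1 MgCl2, 10 glucose and 10 HEPES, pH 7.4. For recording, replace the NaCl with KCl, which holds the cell near 0 mV so oxytocin can't shift your patch voltage, and lower calcium to 0.1 mM to limit contraction. The same solution can fill the pipette.

Collect the biopsy into cold saline, noting gestation, labour status and oxytocin exposure. Use the lab's dissociation protocol, or start with 1 mg/mL each of papain, DTT and albumin for 20 minutes, then 1 to 2 mg/mL collagenase for 20 to 40 minutes, at 37°C in low-calcium saline. Triturate gently and patch relaxed, elongated cells that day. Refrigerate spare tissue for another attempt on Friday.

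Use 5 to 8 MΩ pipettes, filter at 2 kHz and sample at 10 to 20 kHz. Remember that a pipette potential of −40 mV puts the patch at +40 mV, where BK openings are about 8 to 10 pA. Check their size at three voltages, then hold where openings are frequent but distinct. Record three minutes of baseline, five in 100 nM oxytocin and ten of washout, finishing some patches with 1 µM paxilline. Use a fresh dish each time because the receptor desensitises, and interleave vehicle and 1 µM atosiban plus oxytocin controls.

Measure NPo (channel number times open probability) in ten-second bins, since a calcium-driven burst may precede inhibition. If nothing changes, repeat in normal saline and check that the cells shorten. If they shorten without a change in NPo, oxytocin's calcium rise may be masking inhibition. To check on a later day, hold calcium high with 1 µM ionomycin in normal saline, then add oxytocin or vehicle on top once activity is steady. Four good recordings would be a successful first day, though conclusions will need several donors.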